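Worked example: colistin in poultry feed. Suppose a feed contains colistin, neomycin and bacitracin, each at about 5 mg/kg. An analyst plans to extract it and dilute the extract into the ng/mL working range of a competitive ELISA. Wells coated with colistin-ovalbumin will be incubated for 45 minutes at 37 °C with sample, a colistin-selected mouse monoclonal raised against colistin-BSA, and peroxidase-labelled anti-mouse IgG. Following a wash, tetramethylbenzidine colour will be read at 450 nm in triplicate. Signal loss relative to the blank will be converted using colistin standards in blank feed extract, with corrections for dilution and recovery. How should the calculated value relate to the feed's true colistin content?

If this result were wrong despite good standards and recovery, the likeliest hiding place would be something present in the sample but absent from the blank feed. Neomycin and bacitracin fit that description. If either bound the antibody, it would reduce the colour and be counted as colistin, and your recovery correction would not remove that contribution.

All three drugs are at about the same concentration, so a 10% overestimate would need roughly 10% combined cross-reactivity. That is unlikely for a monoclonal selected against colistin. Bacitracin is also a cyclic peptide, but it has a different ring and sequence, without colistin's diaminobutyrate residues or fatty acyl tail. Neomycin shares the positive charge, but it is an aminoglycoside with a very different shape, and at ng/mL levels it should have little nonspecific effect on binding. I would roughly expect cross-reactivities below 1%, adding at most about 0.1 mg/kg together. Polymyxin B would be a credible cross-reactant, but it is not in this feed.

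The other possible blind spot is a difference between the sample's feed matrix and the blank's. Going from mg/kg to ng/mL involves a dilution of roughly a hundredfold to a thousandfold, however, and the standards are in feed extract, so any remaining mismatch should be small.

The calculated value should therefore approximate the true colistin content, about 5 mg/kg, within ordinary assay and recovery error. Neomycin and bacitracin should not appreciably inflate it.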